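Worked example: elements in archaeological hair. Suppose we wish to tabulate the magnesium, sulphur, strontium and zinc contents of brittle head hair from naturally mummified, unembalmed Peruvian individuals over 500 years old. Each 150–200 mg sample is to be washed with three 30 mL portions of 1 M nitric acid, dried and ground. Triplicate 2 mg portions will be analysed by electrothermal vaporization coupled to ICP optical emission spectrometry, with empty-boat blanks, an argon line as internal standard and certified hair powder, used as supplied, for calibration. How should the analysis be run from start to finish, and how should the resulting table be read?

The step I would reconsider is the wash, because your samples get it and your calibrant does not. Magnesium, strontium and zinc sit in hair largely as cations bound to carboxylate and sulphur groups. At a pH near zero, protons displace them, whether they came from the diet or the grave. Ninety millilitres of 1 M acid supplies 90 mmol of protons against roughly a few micromoles to tens of micromoles of these metals, and brittle hair with a damaged cuticle lets acid in readily. I would expect substantial loss, quite possibly most of each metal, while sulphur, covalently bound in keratin, should largely remain.

Nothing downstream corrects this. Empty boats measure background, the argon line follows plasma fluctuations, and the certified powder converts signal into whatever concentration is left. Nor will the loss cancel between individuals, since it depends on preservation. Washing the calibrant too would simply invalidate its certified values. Differences in vaporization between ancient and modern hair should be minor by comparison, as both are mostly keratin.

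Replace the acid with brief acetone and ultrapure water rinses. First, split some expendable hair into unwashed, gently washed and acid-washed portions, alongside modern hair, and analyse the washings too. Then dry to constant mass, grind with clean equipment, and calibrate with several moisture-corrected masses of certified powder. Run your 2 mg triplicates with argon normalization, blank subtraction, a full procedural blank and an independent reference hair.

If you keep the acid wash, label the magnesium, strontium and zinc values as acid-resistant residues, which cannot support dietary conclusions or comparisons with modern ranges. Low values would not indicate deficiency. Sulphur should be approximately representative of the preserved hair. Even after gentle washing, the metals may include burial contributions, so compare them with associated soil or textiles before attributing them to life.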